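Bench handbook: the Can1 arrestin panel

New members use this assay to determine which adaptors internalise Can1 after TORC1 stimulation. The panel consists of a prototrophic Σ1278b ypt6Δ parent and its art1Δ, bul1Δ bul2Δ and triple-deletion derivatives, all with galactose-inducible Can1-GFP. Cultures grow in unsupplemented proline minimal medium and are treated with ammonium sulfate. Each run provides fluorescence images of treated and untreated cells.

1. Check the stimulus against the medium. Cycloheximide on proline can internalise Can1 without any of these adaptors, even in ypt6Δ cells. This assay stimulates with ammonium, so keep the proline cultures and proceed normally.

2. Induce with galactose, then supply 3% glucose for one hour. This allows Can1 already made to arrive at the plasma membrane.

3. Add ammonium to half of each culture and incubate both halves equally long. The untreated half accounts for differences in starting localisation. The panel's ypt6Δ mutation blocks the recycling that would otherwise conceal much of the response.

4. Fit one ellipse around each cell and a concentric one just within its membrane. Divide the mean signal in the rim by that in the interior, because this ratio drops as Can1 moves inward.

5. Interpret the deletions directly, since a mutant that loses the drop lacks a required adaptor. Expect dependence on Bul1/2.

6. Blot a 30-minute sample for confirmation. Faint, slower-running ubiquitin conjugates should disappear when the responsible adaptors are missing.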